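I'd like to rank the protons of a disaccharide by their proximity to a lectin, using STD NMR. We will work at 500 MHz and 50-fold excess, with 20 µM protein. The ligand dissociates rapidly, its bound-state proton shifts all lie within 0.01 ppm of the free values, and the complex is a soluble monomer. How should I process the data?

You will be reading a low score as little contact, which is unsafe whenever scoring takes something besides contact. In STD it takes a measurable peak. With some galectins, a key residue broadens so badly that its STD vanishes, and one must treat the broadening as evidence and give up percentages.

The probable cause is hopping between two appreciably different resonance frequencies, and in fast exchange the added width grows with the square of their separation. Yours differ by 5 Hz at most. With no more than 2% of the ligand bound, that broadening is negligible.

Process the data in the standard way. Obtain (I_off − I_on)/I_off at several saturation times, fit each proton's initial slope, and express the slopes as percentages of the largest.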